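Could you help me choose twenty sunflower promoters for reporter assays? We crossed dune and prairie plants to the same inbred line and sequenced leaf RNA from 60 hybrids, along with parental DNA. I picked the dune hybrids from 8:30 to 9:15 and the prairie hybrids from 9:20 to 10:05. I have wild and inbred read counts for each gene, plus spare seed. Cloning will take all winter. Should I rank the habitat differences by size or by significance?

Hold off on cloning, because either ranking could select promoters whose alleles merely respond differently as the morning advances. Dividing by the inbred count removes only effects that scale both alleles alike. Over a field collection as long as yours, the remainder could create hundreds of false differences in either direction.

1. Plot habitat against picking order. Your groups will not overlap, so label the present differences as confounded. A time covariate would rely on extrapolation. Trends within each habitat may reveal trouble, but finding none would not clear the list.

2. Sow the spare seed, with dune and prairie hybrids side by side in randomised blocks. Alternate between them at harvest, noting order, time, team and position. This step matters most, and picking faster is no substitute.

3. Phase SNPs from the parental DNA against the inbred. Remove mapping bias by swapping alleles and remapping. Require both alleles, at least ten reads and an absolute log2 ratio below two per SNP in each sample, knowing that some true extremes will go. Count assignable reads once per gene.

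4. Confirm that the habitats now overlap in order. Then fit each gene, using precision weights, as log2(wild/inbred) = habitat + block + team + cubic order within team. Include design covariates such as source latitude, and use a simpler curve if plants are few.

5. Report how many genes follow order and how many follow habitat, since I cannot predict that balance in sunflower. Compare adjusted and unadjusted habitat effects. With linear drift, your first harvest carries a bias of about 50 minutes times the slope per minute.

6. Verify the counting through roughly symmetric log ratios around zero per sample, variation above counting noise, and best sibling agreement at shared haplotypes. Your confounded harvest could pass these too.

Then choose the largest well-supported adjusted effects. They are candidates for cis divergence in leaves under those conditions, and any benefit on dunes needs separate testing.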